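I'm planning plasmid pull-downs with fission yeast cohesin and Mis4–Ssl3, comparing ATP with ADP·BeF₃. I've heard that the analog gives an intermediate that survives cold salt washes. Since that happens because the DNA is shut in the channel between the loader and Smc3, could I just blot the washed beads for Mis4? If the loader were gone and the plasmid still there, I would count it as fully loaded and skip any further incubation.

A missing Mis4 band wouldn't establish loading. A protein enclosure probably explains the intermediate's survival, but it could be formed by the kleisin, so your blot might pass an unfinished complex.

Test stability directly. Split both washed reactions, measuring one portion immediately, one after 60 minutes at 32°C in high salt, and one after an hour in that buffer on ice. The warm treatment removes the intermediate and leaves ATP-loaded cohesin bound. Whatever the blot shows, count your analog sample as stably loaded only if it survives alongside the ATP control.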